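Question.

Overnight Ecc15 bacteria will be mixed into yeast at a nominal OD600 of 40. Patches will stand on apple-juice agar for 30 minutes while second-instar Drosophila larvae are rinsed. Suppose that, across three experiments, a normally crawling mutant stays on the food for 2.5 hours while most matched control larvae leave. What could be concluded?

Model answer. A missing response that relies on microbial activity raises the question of supplies, since microbes can lack one ingredient amid apparent plenty. Ammonia-oxidising archaea given extra ammonium, for instance, can stop growing early, probably because their pyruvate runs out.

For that explanation to apply, the bacteria must be short of nutrients. On plain agarose they apparently are, even in yeast, and larvae stay as though indifferent. But half an hour on apple-juice agar is sufficient for Ecc15 to repel larvae, as the departing controls confirm.

The usual reading therefore stands. The mutant is defective in rapid avoidance of Ecc15 at this dose, and the result can be reported without changing the plates.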